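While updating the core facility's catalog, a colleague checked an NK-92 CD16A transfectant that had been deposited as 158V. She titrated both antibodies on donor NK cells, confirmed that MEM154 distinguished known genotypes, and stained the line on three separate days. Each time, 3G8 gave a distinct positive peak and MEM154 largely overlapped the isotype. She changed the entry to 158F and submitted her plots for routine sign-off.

The staining was careful, but the catalog change should be withdrawn. Her repeats establish that the line is consistently MEM154-dim, which is also true of some sequence-verified V transfectants. CD16 staining on engineered NK-92 can be one or two orders of magnitude below that on donor cells. Low density probably accounts for the poor discrimination, though direct evidence is lacking. Neither the donor titration nor the distinct 3G8 peak shows that MEM154 could have detected V here.

The entry should read "CD16A-positive by 3G8; residue 158 undetermined" until she has sequence. She should obtain the depositor's verified construct sequence or, better, sequence cDNA amplified from the stock, covering residues 48 and 158. Parental cells will help account for endogenous FCGR3A, and omitting reverse transcriptase from one reaction will expose contaminating DNA. A V sequence restores the original entry regardless of these plots.

The missing staining controls are verified V and F NK-92 transfectants, cultured alike and with comparable 3G8 signal. Unless that pair separates reproducibly, her weak MEM154 result carries no information about the variant.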